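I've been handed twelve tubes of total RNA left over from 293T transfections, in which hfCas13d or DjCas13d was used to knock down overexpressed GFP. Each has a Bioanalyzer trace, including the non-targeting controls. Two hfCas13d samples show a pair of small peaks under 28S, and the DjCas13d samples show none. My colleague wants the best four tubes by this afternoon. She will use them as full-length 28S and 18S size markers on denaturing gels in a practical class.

The detail that matters is that she wants the ribosomal RNA itself. These tubes will supply two bands on a gel, and nobody will infer anything about the enzymes from them.

Seeing those two names beside a stack of traces did make me pause. If I were being asked which ortholog does less collateral damage, the traces could send me the wrong way. DjCas13d can leave rRNA whole while hundreds of genes shift, and hfCas13d can nick it while being gentler overall. For that question I would ignore the fragments and compare how much untargeted reporter each enzyme retains with a targeting guide relative to its own control.

That trouble comes from using rRNA as a stand-in for other transcripts. Here, electrophoresis directly measures the molecule she needs, and a disturbed mRNA population won't move the ribosomal bands. I can sort the tubes in the ordinary way.

First, I'll inspect each trace for sharp 28S and 18S peaks and a flat baseline. I won't just sort by integrity number, since a good score can coexist with discrete fragments.

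Second, I'll put aside the two tubes with extra peaks. Additional bands would confuse students trying to identify the markers.

Third, I'll check concentration and volume in the remaining ten, and choose the four with the best traces and enough RNA for her lanes. DjCas13d samples are as eligible as any others.

Fourth, I'll run a little of each on a denaturing gel, because the traces may predate some freezing and thawing. I want two crisp bands, with 28S roughly twice as bright as 18S. Any tube that smears gets replaced by the next best.

Last, I'll make single-use aliquots in RNase-free tubes, label them as rRNA markers, and store them at −80 °C. The job needs no new transfections, and she can have them today.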